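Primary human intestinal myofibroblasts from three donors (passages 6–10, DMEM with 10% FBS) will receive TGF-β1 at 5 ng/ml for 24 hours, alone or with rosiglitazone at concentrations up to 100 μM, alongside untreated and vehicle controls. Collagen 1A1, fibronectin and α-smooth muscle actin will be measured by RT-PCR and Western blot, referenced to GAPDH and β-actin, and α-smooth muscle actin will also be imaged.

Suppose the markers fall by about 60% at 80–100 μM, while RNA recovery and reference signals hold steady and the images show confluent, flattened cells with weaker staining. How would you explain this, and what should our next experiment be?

Picture what our myofibroblast experiences. Within an hour, TGF-β1 drives Smad2/3 into its nucleus, and over the following hours it makes more collagen, fibronectin and α-smooth muscle actin. Rosiglitazone enters within minutes and stays all day. Because existing actin turns over slowly, weaker staining at 24 hours probably reflects mostly prevented accumulation.

Could our cell simply be dying? To explain a 60% fall, we would need widespread injury, with rounding, detachment and lower RNA recovery. Instead, it remains flat in a confluent sheet with steady reference signals, and losing some neighbours would not itself lower normalised markers. Cytotoxicity is therefore an unlikely explanation.

What is the drug acting on? PPARγ responds at tens to hundreds of nanomolar. Even allowing for binding to serum, our cell's receptor should be largely occupied at a few micromolar. At 80–100 μM, the cell may also experience altered mitochondrial metabolism and AMPK activation, which can dampen matrix production without killing it. If suppression appears only at these doses, PPARγ-independent action is quite plausible.

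We would read this as real suppression of the fibrogenic response in living cells, with the target still unassigned. Next, we should repeat the dose response, from 0.1 to 100 μM with matched vehicle, with and without PPARγ knockdown, using GW9662 as a supporting test. We would confirm receptor blockade with a target such as ANGPTL4, and measure early phospho-Smad2/3, ATP and secreted procollagen. Restored markers would implicate PPARγ, while continued suppression despite verified blockade would point to another target.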